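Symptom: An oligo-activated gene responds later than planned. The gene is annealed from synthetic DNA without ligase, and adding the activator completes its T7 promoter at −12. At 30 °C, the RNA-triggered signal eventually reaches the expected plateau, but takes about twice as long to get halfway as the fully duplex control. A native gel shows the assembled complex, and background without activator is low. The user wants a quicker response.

Put the nick in the template strand and keep the non-template strand in one piece. Check your drawing first: if the activator belongs to the strand with the same sense as the RNA, you have the slow arrangement. Preserving the strand that the polymerase reads seems sensible, yet a non-template break at −12 roughly doubles response times even after correct annealing. A template break there gives nearly intact performance.

Reorder the non-template strand as a single oligo containing the upstream docking arm, full promoter and transcribed region. Anneal it to a template oligo that covers the transcribed region and terminates at −12 with its 3′ end. Use at least one equivalent of an activator that binds the arm stably and fills in the missing template bases.

Repeating the anneal will not remove this penalty, and extra polymerase also affects any other genes present.

Confirm the repair by timing onset and half-response for old and new designs beside intact and activator-free controls, with one transcript and enzyme batch. The twofold figure is approximate and rests on few constructs.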